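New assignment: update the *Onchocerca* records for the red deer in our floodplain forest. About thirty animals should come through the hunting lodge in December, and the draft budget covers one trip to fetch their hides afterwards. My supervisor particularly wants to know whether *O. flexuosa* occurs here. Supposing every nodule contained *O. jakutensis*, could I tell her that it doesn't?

I couldn't. Hides would be expected to give that result even with both species in the forest. At skinning, *O. jakutensis* nodules stay attached to the red deer's hide, and *O. flexuosa* nodules stay with the meat, largely in the fascia along the back. The support for this is direct observation in Swiss deer rather than numbers from each surface, so I have no miss rate to correct with. I'll take it that ours behave alike and go and look at the carcasses.

At the lodge, I'll number each deer as it is skinned. First I'll turn the hide over and search the lower back and thigh areas. Then I'll work along the carcass fascia from the shoulder blades to the sacrum, and over each thigh. Nodules will go into pots marked with animal and surface. A hide full of nodules is no reason to stop early, since the same deer can host both worms.

Back in the lab, I'll make up subtilisin at 10% v/v, pH 8.0, plus 2 drops of Mollescal-C per 10 ml, and digest at 58 °C, trying 2 hours first for the small nodules. The freed worms will go into 70% ethanol and then under the microscope. I'll confirm the names with nd5 sequences, which should mostly agree but could catch an infection I've missed.

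Her question is about absence, and *O. flexuosa* can be there without my finding its nodules on either surface. So I'll also take roughly 8 × 10 cm of carpal and of sternal skin, shave the pieces, and digest them for up to 12 hours for free worms. That also covers *O. skrjabini*, which forms no nodules. Anything I don't find will be written up as "not detected", with the tissues listed.

Today I'll replace the single collection trip in the budget with travel on every skinning day, and ask the lodge for its December dates.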